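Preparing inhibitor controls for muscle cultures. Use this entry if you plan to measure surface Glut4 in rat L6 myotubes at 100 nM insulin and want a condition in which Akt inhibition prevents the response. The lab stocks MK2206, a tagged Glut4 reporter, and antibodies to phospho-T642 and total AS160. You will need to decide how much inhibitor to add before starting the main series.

1. Titrate MK2206, starting with 0.01 to 3 µM, against both surface Glut4 and phospho-T642. In mouse adipocytes at 1 nM insulin, phosphorylation can outlast translocation, so erasing the band can overdose.
2. Compare the fractions of each insulin response remaining above basal. Labs' findings differ, and in myotubes the mismatch is only a risk to check.
3. Before crediting Akt, confirm that resistant Akt2-W80A restores translocation at the lowest fully blocking dose. Resistance above 1 µM is uncertain.
4. Use that dose even if a band remains, because translocation is your outcome.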